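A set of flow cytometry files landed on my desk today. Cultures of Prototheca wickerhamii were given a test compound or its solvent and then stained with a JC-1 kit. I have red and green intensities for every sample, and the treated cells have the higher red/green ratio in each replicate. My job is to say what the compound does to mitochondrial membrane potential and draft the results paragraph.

Normally I would call a higher ratio hyperpolarization, but in P. wickerhamii the depolarizing agent CCCP can raise it too. The evidence for that is thin and the cause unknown, so I need to see how our own cells behave. Agreement among replicates cannot tell me what the dye is tracking.

I will ask for a repeat with solvent, compound and several CCCP concentrations stained identically, plus dye-free treated cells for background. From the corrected signals I will calculate R = red/green, then F = R(sample)/R(solvent) per replicate, and look at each channel separately.

The CCCP value decides the interpretation. If it is clearly below 1, the conventional reading provisionally stands, and I will confirm it with another potential probe that passes its own uncoupler test. If it is near or above 1, I have at most a possible mitochondrial perturbation of unknown direction. Flipping the scale would be unjustified, since JC-1 might not be following potential at all.

Today's draft will report the ratio and say that the assay was unvalidated and has behaved paradoxically in this species.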